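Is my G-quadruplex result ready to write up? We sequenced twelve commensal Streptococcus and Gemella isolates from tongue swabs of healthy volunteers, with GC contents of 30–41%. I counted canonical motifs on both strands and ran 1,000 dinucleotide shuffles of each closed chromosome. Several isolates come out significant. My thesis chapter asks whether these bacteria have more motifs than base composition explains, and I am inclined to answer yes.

You need one more null, and it may remove most of your positives. Motifs in low-GC bacteria often sit within kilobase-scale tracts rich in guanine, where accidental matches are common. A chromosome-wide shuffle dilutes those tracts and therefore predicts too few motifs.

Keep your current run as the baseline. For the deciding test, preserve dinucleotides within each non-overlapping 1-kb window, concatenate the shuffled windows in their original order, and scan as before. From 1,000 such genomes, calculate p = (1 + number with at least your count)/1,001. Tabulate observed and expected counts with log2((observed + 0.5)/(expected + 0.5)). Because 1 kb is not a proven optimum, add a 200-bp run, although windows that small can hide a true excess.

To see whether tracts are present, plot the density of guanine runs of length three or more in 200-bp steps out to 1 kb, omitting the motifs. Flanks above the genome average count against your baseline. Also retest with recurring motif sequences counted once.

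Answer yes only for isolates that pass at 1 kb. Passing does not demonstrate selection or folding, and failing does not exclude function.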